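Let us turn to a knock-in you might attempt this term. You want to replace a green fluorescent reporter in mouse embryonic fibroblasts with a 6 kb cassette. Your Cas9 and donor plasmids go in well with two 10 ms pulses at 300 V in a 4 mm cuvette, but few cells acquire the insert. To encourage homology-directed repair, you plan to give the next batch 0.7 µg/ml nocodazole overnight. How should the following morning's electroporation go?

Run it unchanged, and you may find a dish of dead cells and wrongly blame the donor. Overnight arrest makes fibroblasts much more sensitive to the pulse, and your 300 V was chosen for untreated cells.

So arrest for 15 hours and start at 250 V, where most should survive. Test about 75%, 85% and 100% of your usual voltage. Next day, divide each live count by that of an equally seeded, arrested, unpulsed control, and choose the setting with the most live transfected cells.

Now, pretreatment buys only a little extra knock-in. You may gain more by leaving the culture untreated, adding nocodazole to the cuvette at 70 µg/ml, and pulsing as usual. Plate into drug-free medium and change it after 15–18 hours. Apparent knock-in may rise roughly fourfold.

The evidence is narrow and other labs' results are mixed, so run a matched DMSO control. After about ten days, amplify and sequence both junctions, because a deletion can also turn a green cell dark.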